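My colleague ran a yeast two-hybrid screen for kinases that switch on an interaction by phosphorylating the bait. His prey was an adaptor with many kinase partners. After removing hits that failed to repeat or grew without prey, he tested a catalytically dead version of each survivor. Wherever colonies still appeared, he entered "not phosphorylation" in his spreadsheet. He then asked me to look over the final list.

Those entries should read "undetermined". One kinase can both bridge the pair and phosphorylate the bait, and the bridge alone may suffice for colonies. He should restore these hits and compare active kinase, dead kinase and empty vector in mammalian cells at similar expression. The measurements are phosphoprotein stain per total immunoprecipitated bait, and bait pulled down by prey per input. Any hit whose active form reproducibly beats both controls on both deserves to advance. How often plates mislead is unknown, so each hit needs its own test.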